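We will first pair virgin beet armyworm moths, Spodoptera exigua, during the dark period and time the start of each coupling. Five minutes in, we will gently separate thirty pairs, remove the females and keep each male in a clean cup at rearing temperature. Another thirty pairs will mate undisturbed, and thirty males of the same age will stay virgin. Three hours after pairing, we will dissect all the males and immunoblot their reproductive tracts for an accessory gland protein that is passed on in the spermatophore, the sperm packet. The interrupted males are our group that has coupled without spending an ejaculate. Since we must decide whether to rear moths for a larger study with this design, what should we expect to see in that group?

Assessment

Interrupting a mating separates coupling from ejaculation only if the male has committed nothing by then and stops when the female is removed. Five minutes sounds safe, because coupling in these moths lasts many times longer and sperm move late. But your blot follows an accessory gland protein. In moths, secretions are lined up along the male duct and begin moving early in copulation to build the spermatophore inside the female. A female can therefore have received no sperm, and no finished packet, while her partner's ejaculate is already under way.

What happens next matters because you wait almost three hours. Separation need not halt the contractions, and displaced secretions are unlikely to return to storage. A male may go on to extrude the material or a malformed spermatophore by himself. If it stays inside him, a whole-tract blot could still resemble a virgin's, but if he sheds it in the cup, he will have lost the protein much as a mated male does.

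Replenishment could blur the comparison, although rebuilding an ejaculate generally takes many hours to a day, so depletion should still be visible at three hours, and your fully mated males will show whether it is. Handling stress seems a smaller concern, since gentle separation is unlikely to destroy much of a stored protein so quickly. Age is already matched, and thirty males per group is ample for a large difference.

My forecast is that the interrupted males risk looking depleted, closer to mated males than to virgins, perhaps with considerable variation between individuals. I think that is more likely than not, though I am unsure of the exact timing in this species. Hold off rearing for the larger study, and use this run to test whether they really keep their ejaculate. Inspect each male and his cup for extruded material, and blot the removed females' reproductive tracts against those of virgin females. Scale up only if both come up empty and the males retain virgin levels.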